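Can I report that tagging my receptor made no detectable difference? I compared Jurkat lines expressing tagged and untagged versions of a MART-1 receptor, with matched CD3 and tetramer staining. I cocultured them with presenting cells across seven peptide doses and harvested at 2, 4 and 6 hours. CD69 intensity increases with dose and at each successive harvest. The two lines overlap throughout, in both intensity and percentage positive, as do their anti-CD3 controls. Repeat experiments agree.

Yes, you can. Matching CD69 results are misleading when a long incubation, typically overnight, has allowed a weaker receptor to catch up with one that has already plateaued. You sampled at 2 to 6 hours, while the signal was still growing, so that explanation does not apply. A substantially less sensitive receptor would have needed more peptide to give the same response, and your curves show no such shift. Report that the tag had no detectable effect on antigen sensitivity in this assay, and show the titrations with their harvest times.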